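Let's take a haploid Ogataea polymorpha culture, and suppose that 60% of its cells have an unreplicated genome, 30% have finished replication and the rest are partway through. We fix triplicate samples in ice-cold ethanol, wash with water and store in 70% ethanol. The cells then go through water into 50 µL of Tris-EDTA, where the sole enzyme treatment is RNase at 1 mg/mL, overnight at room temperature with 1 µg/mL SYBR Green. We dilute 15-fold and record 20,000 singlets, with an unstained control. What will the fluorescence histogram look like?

The histogram depends on whether SYBR Green reports mainly nuclear DNA, so the missing protease step is worth considering. Protease can sharpen yeast profiles, but ethanol already makes the cells permeable, and this small dye binds DNA in fixed chromatin readily. Residual protein would have to cause cell-to-cell variation approaching the gap between the peaks to spoil the result. A uniform reduction in binding would only shift both peaks together, and slight broadening is the most I would expect.

RNA is the larger potential background, but RNase at 1 mg/mL overnight is ample even at room temperature, and it works in EDTA because it needs no divalent metal. SYBR Green also favours double-stranded DNA. Mitochondrial DNA should add only a modest contribution.

The remaining consideration is that unseparated mother and daughter cells can register as one 2C event or be gated out, lowering the apparent 1C share. That could affect the proportions if many of your unreplicated cells are paired, but it wouldn't move the peaks. A quick look under the microscope will tell you whether brief sonication is needed.

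You should see two distinct peaks well above the unstained control, with the second at about twice the fluorescence of the first on a linear scale. For separate cells in the proportions you specify, the 1C peak will hold roughly 12,000 events and the 2C peak roughly 6,000, with about 2,000 S-phase events forming a low bridge between them. The 2C peak will be wider in absolute terms, so it will probably stand less than half as tall. Early and late S-phase cells will merge into the neighbouring peaks, making the visible bridge somewhat smaller than 10%, and the triplicates should overlay closely.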